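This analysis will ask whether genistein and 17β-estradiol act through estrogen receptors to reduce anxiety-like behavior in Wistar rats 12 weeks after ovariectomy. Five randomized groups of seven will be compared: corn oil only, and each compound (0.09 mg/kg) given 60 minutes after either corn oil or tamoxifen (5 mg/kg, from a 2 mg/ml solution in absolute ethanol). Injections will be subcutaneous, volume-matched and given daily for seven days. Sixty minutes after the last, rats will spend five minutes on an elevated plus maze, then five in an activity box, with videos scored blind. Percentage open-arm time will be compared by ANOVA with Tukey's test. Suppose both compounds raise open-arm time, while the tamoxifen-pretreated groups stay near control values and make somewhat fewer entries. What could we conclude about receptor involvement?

An antagonist experiment implicates a receptor when the pretreatment removes a compound's effect without shifting the behavior by itself. If the pretreatment independently lowers open-arm time, two opposing effects can add up to a control-like score that looks just like blockade. Separating these explanations requires a group given the pretreatment alone, which this design lacks.

An independent effect is quite plausible here. Tamoxifen has little endogenous estrogen to oppose 12 weeks after ovariectomy, but it is a partial agonist and cannot be assumed inert. The larger problem is its solvent. Delivering 5 mg/kg from a 2 mg/ml solution takes 2.5 ml/kg of absolute ethanol, or about 2 g/kg daily, given only to the tamoxifen groups. Rats clear roughly 0.3 g/kg per hour, so much of the last dose will remain at testing two hours later. That is enough to alter movement and anxiety-like behavior, and repeated subcutaneous absolute ethanol also causes painful tissue damage. Matching volumes with corn oil controls for none of this.

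The reduced entries would fit sedation or discomfort. The activity box could reveal motor impairment, but normal activity would not exclude a change in anxiety, and Tukey's test cannot separate tamoxifen from ethanol.

We could therefore conclude that genistein and estradiol each increase open-arm time, consistent with reduced anxiety if their activity scores are unchanged. We could not conclude that estrogen receptors mediate the effect.

Before starting, we should prepare tamoxifen in corn oil and add a tamoxifen-plus-oil group, giving a two-by-three design analyzed for a pretreatment-by-compound interaction. Receptor involvement would be supported if tamoxifen alone left open-arm time and activity near control values, with room for them to fall, while reducing or abolishing each compound's effect.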